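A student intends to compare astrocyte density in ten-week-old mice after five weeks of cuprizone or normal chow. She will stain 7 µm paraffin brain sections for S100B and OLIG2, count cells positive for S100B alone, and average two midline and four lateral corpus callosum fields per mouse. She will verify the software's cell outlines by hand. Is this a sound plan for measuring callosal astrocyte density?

A cell must be stained before it can be counted. With oligodendroglia excluded and perfect outlines, measured density equals true density times coverage, the fraction of astrocytes labeled. Her average is therefore (2 × midline density × midline coverage + 4 × lateral density × lateral coverage)/6.

In such sections, S100B labels nearly all midline GFAP-positive cells but can miss a third or more laterally, on either diet. Checking outlines cannot raise coverage, so the plan is unsound. She should separate the regions and count lateral cells with GFAP, reporting GFAP-positive density because GFAP's own coverage is unestablished.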